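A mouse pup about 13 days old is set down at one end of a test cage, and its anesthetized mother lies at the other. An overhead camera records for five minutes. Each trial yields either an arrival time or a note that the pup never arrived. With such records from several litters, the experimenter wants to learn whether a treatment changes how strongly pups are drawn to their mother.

The standard precaution is to supply entirely clean bedding, but this can leave most pups frozen, probably because the surroundings are unfamiliar. The mother's scent alone does not reliably get them moving.

To see the consequence, split the arrival time into time spent immobile, F, and time spent finding the mother, A. In seconds:

Recorded latency = min(F + A, 300).

The question concerns A. If F is large, both groups hit 300 whatever A is. If treatment alters F, a change in fear passes for a change in attachment. Analysis cannot recover an approach that never happened, so the design must shrink F.

That calls for a familiar floor. Combine 30 cc of the litter's own soiled bedding with 100 cc of clean corncob. A concentrated patch could divert the pup and inflate A, so distribute it uniformly. Each pup leaves traces, so clean the cage and renew the mixture every trial.

The ratio rests on limited experience, so verify that most untreated pups arrive. Then score F separately, treat non-arrivals as censored, and account for litter.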